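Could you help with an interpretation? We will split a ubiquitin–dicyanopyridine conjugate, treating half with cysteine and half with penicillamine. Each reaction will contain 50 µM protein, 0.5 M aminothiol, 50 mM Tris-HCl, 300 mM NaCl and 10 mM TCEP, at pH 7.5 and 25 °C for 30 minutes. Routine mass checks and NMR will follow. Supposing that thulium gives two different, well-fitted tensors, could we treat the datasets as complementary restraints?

A comparison between two products assumes that both reactions finish, and a brief incubation would be doubtful if its timing came from merely related chemistry. This condensation is slower than other cyanopyridine ligations. With dilute cysteine it tends to stop after one nitrile, and without salt it may not start, possibly because of charge repulsion. You could then be studying an unfinished site.

That trouble requires a shortage of aminothiol or salt, however. Your mixtures have 0.5 M aminothiol together with 300 mM NaCl, which converts both nitriles in half an hour and works on several proteins.

So yes, take the result at face value. Changing the aminothiol is expected to change the tensor. Run the reactions as written, and use both datasets, each with its own tensor.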